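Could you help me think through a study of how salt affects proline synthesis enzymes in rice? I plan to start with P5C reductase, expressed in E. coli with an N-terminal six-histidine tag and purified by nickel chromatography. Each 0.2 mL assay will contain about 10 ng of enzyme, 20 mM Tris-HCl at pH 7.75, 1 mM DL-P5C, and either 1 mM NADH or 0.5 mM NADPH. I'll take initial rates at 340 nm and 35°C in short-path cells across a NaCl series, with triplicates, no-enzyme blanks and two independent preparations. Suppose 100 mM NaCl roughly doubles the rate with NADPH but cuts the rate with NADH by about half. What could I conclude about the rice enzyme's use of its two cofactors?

The first consideration is whether the slopes can be true initial rates. Assuming a subunit of about 30 kDa, 10 ng is roughly 0.3 pmol of active sites. Each assay holds 100 nmol of L-P5C and either 200 nmol of NADH or 100 nmol of NADPH. An illustrative turnover of 100 per second would consume about 2 nmol per minute, leaving five minutes before a tenth of the P5C is gone. At 1,000 per second, that window is only 30 seconds. Depletion or NADP+ inhibition could therefore bend a late slope, but early readings, with less enzyme if needed, avoid this. Starting absorbances are about 0.6 and 0.3 in a 1 mm cell, so the detector should not saturate.

The histidine tag could alter folding or assembly, but to create this pattern it would have to reverse the salt response for one cofactor. The same protein is used with both, so an inactive fraction cancels from the comparison. A short terminal tag might shift the kinetic constants modestly, whereas the extra phosphate on NADPH offers a much more natural reason for different responses to ions. The tag is an unlikely explanation.

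Saturation matters more for interpretation. The two cofactors may lie at different points on their saturation curves, so salt could weaken binding of both, slowing an unsaturated NADH reaction while speeding an NADPH reaction limited by product release. That would still be a real differential effect, although its size would depend on concentration.

The supported conclusion is that NaCl modulates the rice enzyme in a cofactor-dependent way, shifting the NADPH-to-NADH rate ratio about fourfold towards NADPH under these conditions. This is consistent with greater reliance on NADPH under salt stress, but it does not establish which cofactor gives the higher absolute rate or dominates in the plant. Saturation curves with and without salt would separate changes in Km from changes in turnover.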